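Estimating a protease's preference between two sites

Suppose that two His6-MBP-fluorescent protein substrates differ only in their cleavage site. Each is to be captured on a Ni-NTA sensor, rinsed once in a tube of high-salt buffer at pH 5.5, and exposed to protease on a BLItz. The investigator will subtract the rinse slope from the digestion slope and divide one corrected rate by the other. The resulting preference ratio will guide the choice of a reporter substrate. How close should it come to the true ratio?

The usual correction treats the first rinse as background, but that overestimates drift during digestion. In short, room-temperature runs with these substrates, signal falls moderately in a first tube wash and stops falling in a following drop wash. The drop itself may be responsible, or loosely bound protein may already have gone.

Expect the ratio to be exaggerated if both substrates drift similarly. Subtracting the same excess from both rates takes proportionally more from the slower one, which can even appear uncleaved.

Obtain the rates from the complete sequence instead. Load 14 µM substrate for 60 seconds in a 4 µL drop. Wash for 60 seconds in a 250 µL tube, then for 30 seconds in a 4 µL drop of reaction buffer, and digest in a 4 µL drop. For each substrate, take a buffer blank and an inactive enzyme through identical steps. Subtract the matched blank if it still declines. When the controls stay nearly flat, calculate the preference from the digestion slopes and choose the reporter on that basis.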